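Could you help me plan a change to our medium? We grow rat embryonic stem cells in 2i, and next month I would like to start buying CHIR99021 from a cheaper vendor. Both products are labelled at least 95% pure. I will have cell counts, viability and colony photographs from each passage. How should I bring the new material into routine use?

Most people would swap it in and watch the colonies, but growth can look normal while a different CHIR99021 product leaves half or more of rat ES cells aneuploid within a few passages. Matching purity labels don't protect you.

Divide one karyotyped vial, never exposed to the new product, between the two inhibitors. Passage every 48 hours at least three times, then karyotype about 55 metaphases from each. Keep your working cultures in the proven product unless the newcomer meets your euploidy threshold and the difference's 95% confidence interval excludes an unacceptable drop.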